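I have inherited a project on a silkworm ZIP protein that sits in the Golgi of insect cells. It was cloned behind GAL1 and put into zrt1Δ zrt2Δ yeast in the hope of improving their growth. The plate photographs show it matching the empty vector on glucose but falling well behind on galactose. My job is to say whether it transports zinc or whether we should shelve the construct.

I can't shelve it yet. A Golgi ZIP releases zinc into the cytosol, and that can apparently be too much even for a strain with poor uptake. The weak spots could be the activity we were looking for.

The plate I need most is galactose with 20 µM TPEN, a chelator that enters cells. EDTA would mainly restrict the zinc outside. I'll spot dilutions of both strains with and without TPEN, lowering the dose if the vector strain struggles. The silkworm strain must grow better than it does on plain galactose, because the gap would also close if I merely hurt the control. Taking zinc from zinc-poor cells should relieve neither expression burden nor a depleted Golgi.

A plate with 3 mM ZnCl₂ comes second, since a sick strain getting sicker could just mean two unrelated stresses.

If TPEN rescues, I'll write "consistent with zinc transport into the cytosol." If neither treatment changes anything, transport stays unresolved. This reasoning rests on one transporter, and TPEN binds other metals, so I would check a rescue with zinc add-back.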